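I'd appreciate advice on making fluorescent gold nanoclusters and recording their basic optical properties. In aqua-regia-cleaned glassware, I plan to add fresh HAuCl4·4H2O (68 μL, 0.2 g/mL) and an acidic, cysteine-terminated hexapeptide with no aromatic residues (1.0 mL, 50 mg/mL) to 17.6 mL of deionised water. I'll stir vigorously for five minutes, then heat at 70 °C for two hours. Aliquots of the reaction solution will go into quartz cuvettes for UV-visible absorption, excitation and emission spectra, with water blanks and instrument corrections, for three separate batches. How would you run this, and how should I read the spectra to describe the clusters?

I make this about 1.8 mM gold and roughly 5 mM peptide, a sensible ratio for thiolate-protected clusters. The cysteine both reduces and binds gold, so I expect some disulfide and Au(I) thiolate to remain. Could these make the spectra a misleading mixture? They would have to emit comparably to the clusters. A peptide without aromatic residues and its disulfide have essentially no visible fluorescence, and small dissolved Au(I) complexes are generally weak emitters. They will contribute ultraviolet absorption, but I doubt they will dominate emission.

The chloroauric acid also acidifies the solution, protonating carboxylates and affecting how tightly the ligand shell packs. That can change brightness, so I would record the pH and keep it consistent. Quartz and deionised water should contribute little, provided the aqua regia is thoroughly rinsed away, since residues could etch gold.

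The gold itself also filters the light. At this concentration, near-ultraviolet absorbance could approach or exceed one, enough to distort an excitation spectrum in a way that instrument corrections do not remove. The absorption measurement will tell me how much to dilute.

I would therefore run the synthesis as planned, cool the samples to the same temperature, and dilute in pH-matched water to an absorbance of about 0.1 or less across the excitation range. I would expect absorption rising towards the ultraviolet, perhaps with a shoulder, and no distinct plasmon band near 520 nm, which would indicate larger particles. Emission will probably be broad, with a large Stokes shift. I would use a long-pass filter to exclude second-order scatter and collect emission at several excitation wavelengths. An unchanged band shape supports one predominant kind of emitter. I would report the excitation and emission maxima and bandwidth as properties of the as-prepared clusters, without inferring an exact size or atom count.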